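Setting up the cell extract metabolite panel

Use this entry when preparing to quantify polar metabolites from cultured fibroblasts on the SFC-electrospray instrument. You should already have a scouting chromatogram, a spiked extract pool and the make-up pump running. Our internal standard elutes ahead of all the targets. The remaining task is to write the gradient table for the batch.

1. Find the first analyte's modifier percentage, correcting for delay, because the column lags the programme.
2. Start a few points lower, such as 13% for 17%. Starting very low to retain the standard risks CO2-driven spray pulsing, which disturbs every ratio despite make-up flow and constant retention.
3. Compare area and ratio RSDs from six pool injections each at this start and a lower one, because supporting evidence is sparse.
4. Check resolution, since early peaks will move. Replace a standard lost in the solvent front with one eluting among the analytes.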